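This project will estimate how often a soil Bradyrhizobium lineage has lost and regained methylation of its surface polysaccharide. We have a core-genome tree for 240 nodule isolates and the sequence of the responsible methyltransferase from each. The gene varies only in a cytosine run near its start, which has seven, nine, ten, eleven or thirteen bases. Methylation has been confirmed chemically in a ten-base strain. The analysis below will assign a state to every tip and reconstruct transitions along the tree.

These alleles arise when DNA strands slip during replication, adding or removing bases. A net change of three preserves the frame but alters the protein by one residue, which may eliminate activity. Scoring every in-frame tip as active could therefore invent regains and conceal losses.

We will keep separate frame and function columns and calculate d = n − 10 for each length n. Ten is ON, while nine and eleven are OFF. Seven and thirteen, with d of −3 and +3, will enter the reconstruction as unknown states. The concern rests on a single enzyme, so calling them OFF would also be unjustified.

To settle each length, we will measure methylation in several isolates from separate clades, with ten-base and frameshifted controls, verifying tract length and polysaccharide production in the same cultures. Consistent detection means ON, consistent absence means OFF, and disagreement prompts inspection of other pathway genes.

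Meanwhile, we will repeat the reconstruction under all four ON/OFF assignments of those two lengths and treat only conclusions shared by all four as firm.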